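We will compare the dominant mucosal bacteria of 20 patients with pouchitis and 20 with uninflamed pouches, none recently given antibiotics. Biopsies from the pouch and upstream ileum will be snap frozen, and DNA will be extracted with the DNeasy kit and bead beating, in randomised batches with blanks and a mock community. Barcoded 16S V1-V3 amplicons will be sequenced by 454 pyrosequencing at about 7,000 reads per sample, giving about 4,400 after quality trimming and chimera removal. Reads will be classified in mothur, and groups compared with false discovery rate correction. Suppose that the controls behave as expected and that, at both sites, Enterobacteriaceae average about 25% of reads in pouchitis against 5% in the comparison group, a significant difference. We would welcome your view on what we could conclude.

If this result were misleading despite good controls, the fault would have to lie in something that blanks and a mock community do not share with real biopsies. One candidate is uneven read loss, since filtering removes nearly 40% of the sequences. However, 4,400 reads still give about 1,100 Enterobacteriaceae reads at 25% and 220 at 5%, with sampling errors below one percentage point. That depth limits the detection of rare organisms, but is ample for dominant ones. Filtering could create the difference only by favouring this family severalfold in one patient group, which is implausible with randomised batches and a common pipeline.

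Another candidate is the tissue itself. Inflamed biopsies may contain more host DNA relative to bacterial DNA, giving reagent contaminants more weight. To supply an extra fifth of the reads, though, contaminants would have to rival the bacterial template of a well colonised mucosa, which is unlikely with satisfactory blanks.

The controls also cannot reveal total bacterial load. A rising fraction could reflect expansion of Enterobacteriaceae, loss of other bacteria or both. This limits the wording without undermining the comparison.

The supported conclusion is that pouchitis is associated with a roughly fivefold higher relative abundance of mucosal Enterobacteriaceae, about 20 percentage points, in both the pouch and the upstream ileum. The shift therefore extends beyond the pouch and is not explained by recent antibiotics. The data do not establish an absolute increase, or whether the shift causes or follows inflammation.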